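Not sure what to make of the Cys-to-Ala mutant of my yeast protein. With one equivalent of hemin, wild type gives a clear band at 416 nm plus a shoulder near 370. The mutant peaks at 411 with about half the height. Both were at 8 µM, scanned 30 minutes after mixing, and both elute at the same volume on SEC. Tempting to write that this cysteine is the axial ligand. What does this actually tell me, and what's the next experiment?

It tells you that the cysteine affects heme binding or the heme environment, but not yet that it is the axial ligand. Your idea is plausible: a band near 370 nm fits five-coordinate thiolate-bound ferric heme, 416 nm could be a six-coordinate form, and 411 nm fits histidine ligation taking over. However, free hemin also absorbs around 365 to 385 nm, and the halved peak could simply mean weaker or slower binding. Matching SEC volumes argue against gross misfolding, but not against a local change in the pocket.

I'd next compare the two complexes with free hemin removed. Incubate each protein with about 1.5 equivalents until the spectrum stops changing, desalt, and scan from 250 to 700 nm, leaving out DTT and imidazole. Measure bound heme by pyridine hemochrome so you can compare spectra per heme. If the 370 shoulder survives in wild type and is absent in the mutant, your case is much stronger, especially with a weak band near 650 nm behaving the same way. If the spectra converge, the difference was mostly occupancy. Alongside this, titrate both against a hemin-only reference to see whether the mutant catches up at higher concentrations.

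The decisive experiment is low-temperature EPR on both ferric complexes, typically 200 to 300 µL at 100 to 200 µM. Low-spin thiolate heme has a distinctive narrow signal with g values near 2.45, 2.26 and 1.9, whereas bis-histidine heme has its highest g value near 3. Losing the thiolate signal in the mutant would justify the assignment. Resonance Raman detection of the iron-sulfur stretch is a good alternative if the complex is mainly high spin.

Without access to either, reduce with dithionite and add CO. A peak near 450 nm supports thiolate ligation, but 420 nm doesn't exclude it, because cysteine often dissociates on reduction. For now, you can write that the mutation "alters the heme spectrum, consistent with a role in binding or coordination."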